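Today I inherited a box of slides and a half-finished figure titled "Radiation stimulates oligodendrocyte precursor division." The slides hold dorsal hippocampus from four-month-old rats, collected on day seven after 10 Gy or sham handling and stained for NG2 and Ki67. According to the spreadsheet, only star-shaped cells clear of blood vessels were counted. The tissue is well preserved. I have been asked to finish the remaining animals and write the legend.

What tells me these cells are precursors? The vessel rule deals with pericytes, but microglia can divide with their branches intact and stain for NG2, even in tissue this tidy. I should expect around eightfold more dividing microglia in the irradiated rats. The precursor response is probably real, but the bar may be too tall.

I need spare sections from both groups for a combined Ki67/NG2/Iba1 stain. CD68 would miss too many microglia. I will step through each dividing nucleus at about 0.5 µm, looking for label around it so that a passing process cannot fool me. Iba1+ cells get their own column, and only nonvascular NG2+/Iba1− cells stay as presumptive precursors. On extra sections, I will check that almost all NG2+/Iba1− cells have PDGFRα. Then I will plot both dividing populations per cubic millimeter, by subfield.

If I cannot restain, I have no sound basis for guessing the overlap. I will change the title and write "proliferating NG2+ cells, which may include oligodendrocyte precursors and microglia."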